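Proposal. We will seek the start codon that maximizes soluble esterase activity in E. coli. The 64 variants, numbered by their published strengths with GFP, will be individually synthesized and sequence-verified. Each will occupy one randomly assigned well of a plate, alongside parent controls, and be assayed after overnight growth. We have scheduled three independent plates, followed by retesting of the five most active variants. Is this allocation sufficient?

Review. The GFP ranking caught my attention, since measures established in one class can impose its pattern on another. Motion-based sleep scoring, adequate for lean mice, can conceal extra sleep in obese ones. Start codons similarly shift severalfold and reorder between genes, so a reporter-based shortlist can omit the winner.

That failure requires a borrowed value to replace a measurement. Here the ranking supplies only serial numbers. There are just 64 possible codons, every one is assayed on the esterase, and its own activity picks the finalists. I recommend running the three plates and retesting the top five as scheduled.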